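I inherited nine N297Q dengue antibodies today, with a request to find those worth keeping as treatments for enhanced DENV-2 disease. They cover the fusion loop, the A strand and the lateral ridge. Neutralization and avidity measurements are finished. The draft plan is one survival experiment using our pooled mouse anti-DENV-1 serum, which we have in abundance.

What will these antibodies be up against? Treatment seems partly to be a competition with the enhancing antibodies, and our pool's repertoire differs from a patient's. It could make me discard something useful. I need human convalescent sera from primary infections other than DENV-2, ideally from two or more donors, kept separate.

My existing measurements won't rank candidates across epitopes. Instead, I'll find each serum's peak enhancing dilution on K562 cells, incubate virus with it for 30–45 minutes, add candidate for a similar period, then add cells. At 48 hours, I'll divide the percentage infected with candidate by that with serum alone. Below about 0.5 at 1,000 ng/mL is encouraging, though I won't reject anything on that alone.

After piloting each serum's dose, I'll give mice serum the day before sublethal challenge and treatment the day after, with nonbinding, known protective and nonimmune-serum controls. Those outcomes decide what goes, while our pool only helps with ranking.

Support for this is slim, and human serum may just be easier to beat. I'll check whether culture and survival agree for each donor.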